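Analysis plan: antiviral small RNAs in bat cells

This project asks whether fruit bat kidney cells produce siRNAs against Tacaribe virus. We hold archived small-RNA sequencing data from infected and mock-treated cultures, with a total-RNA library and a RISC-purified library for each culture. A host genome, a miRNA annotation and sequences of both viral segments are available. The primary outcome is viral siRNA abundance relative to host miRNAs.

Tacaribe virus is an arenavirus, like LCMV, whose 5′ ends yield abundant small RNAs carrying a non-templated G. In LCMV these peak at 20 nt, extend into the 21–23-nt window and appear largely Dicer-independent. They also survive RISC purification, so neither size nor purification establishes that a read is an siRNA. Because this evidence comes from one virus, we will inspect our reads before filtering.

1. We will map trimmed 18–32-nt reads to a combined host and viral reference with complete termini. STAR will use local alignment, at least 16 matched bases, a maximum mismatch fraction of 0.1, no splicing, and length-scaled score and match thresholds of zero. End-to-end alignment would discard or disguise the extra base. Multimappers will count once, since the termini resemble each other.
2. We will accept up to three soft-clipped bases and include them in read length.
3. We will rank viral reads by abundance, recording position, strand, length and extra bases. At all four segment ends we will look for an added 5′ G, seen as a trailing C in reverse-strand records, checking whether the reference already includes it.
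4. If an LCMV-like population is present, we will flag terminal reads with that G and tally them separately. Other terminal reads will stay, because masking the ends could erase likely Dicer products.
5. Abundance will equal 1,000,000 × unflagged 21–23-nt viral reads on both strands ÷ host miRNA reads. We will also report it with flagged reads of that size restored, since exclusion may remove true siRNAs.
6. We will tally 5′ positions modulo 22 by strand, across each segment and within the terminal 100 nt, verifying that no single sequence explains the leading register. Dicer-deficient material will be compared if obtainable.

Without a peak near 22 nt on both strands, we will report candidate siRNA-sized reads only.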